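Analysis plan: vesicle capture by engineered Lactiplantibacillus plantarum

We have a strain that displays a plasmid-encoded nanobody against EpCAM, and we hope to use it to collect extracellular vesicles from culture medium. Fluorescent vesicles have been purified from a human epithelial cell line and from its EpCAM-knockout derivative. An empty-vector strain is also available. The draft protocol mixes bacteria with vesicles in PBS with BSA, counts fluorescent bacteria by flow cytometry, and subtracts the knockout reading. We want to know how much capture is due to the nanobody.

We will change both the buffer and the subtraction. Knockout vesicles still carry human glycoproteins, which may bind bacterial lectins, and albumin does not compete for those sites. Particles lacking the target can even stick more than particles bearing it, so subtracting their signal could hide real capture.

1. The binding buffer for all samples and controls will be PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL), a competing sugar.
2. The vesicle stocks will be matched by particle count.
3. Each stock will be tested on each strain, with 3 × 10⁷ washed bacteria per tube. The first run will duplicate these four combinations without sugar.
4. We will titrate from 2.5 to 20 µL of concentrated vesicles at constant final volume and adopt the dose that best separates capture from both the knockout and empty-vector controls.
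5. After 4–5 hours at 4°C, cells will be washed twice in 1 mL of cold binding buffer, fixed in 4% formaldehyde, and scored for percent fluorescent. The incubation and washes are unoptimized starting conditions.
6. A separate aliquot will be stained for the display tag, since perhaps only a third of cells will display the nanobody.

The primary estimate will use EpCAM-bearing vesicles in sugar:

Capture = percent positive on the display strain − percent positive on the empty-vector strain.

All four readings will be reported. The empty-vector control remains essential because sugar may leave its signal unchanged or even raise it.

We will accept the buffer if knockout binding is low and similar on both strains while EpCAM-vesicle binding to the display strain barely changes. The lectin explanation is inferred from limited work with another lactobacillus and other particles, so this check decides whether it transfers. If background persists, we will titrate the sugar and then try other competitors. Any later measurement of total vesicle recovery, including natural adhesion, will omit the sugar.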